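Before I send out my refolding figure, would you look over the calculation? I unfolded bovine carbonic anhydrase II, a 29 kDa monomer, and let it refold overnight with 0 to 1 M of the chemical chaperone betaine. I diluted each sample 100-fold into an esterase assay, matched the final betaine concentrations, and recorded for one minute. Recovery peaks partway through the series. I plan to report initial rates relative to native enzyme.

Your enzyme is active as a monomer, so it has no assembly step to delay. Initial rates undercount refolding when a protein chaperone rebinds nearly folded subunits of an oligomer after dilution. That calls for recording past the lag and fitting the steepest linear segment. You have neither partner subunits nor a protein chaperone, so proceed as planned.

Fit the early linear slopes and calculate 100 × (sample − blank)/(native − blank), using equal enzyme amounts and a blank for spontaneous ester hydrolysis. If replicates agree, report the peak as your best betaine concentration.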